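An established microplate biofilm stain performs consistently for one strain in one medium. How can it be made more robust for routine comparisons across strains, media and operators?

Standardise the inoculum and washing, then put the same reference strain on every plate. Assuming the stain is crystal violet, I'd set it up this way.

1. Start from frozen stocks, grow precultures for a fixed time and dilute to an OD600 of 0.05, checking once per strain how that relates to viable counts.
2. Keep to one plate type, fill the perimeter with sterile water and incubate in a humid box to limit evaporation.
3. Include sterile blanks for each medium, since some bind dye, plus strong and weak biofilm formers.
4. Read OD600 before washing to help separate poor growth from poor attachment, and report it alongside staining.
5. Specify the handling. For 150 µL cultures, use three gentle 200 µL washes, dry at 60 °C for an hour, stain with 175 µL of 0.1% dye for 15 minutes, rinse, and extract in 200 µL of 30% acetic acid. Read at 590 nm, diluting anything beyond the linear range.
6. Run four to six wells per condition on three separate days, randomising positions and treating days as the replicates.

Before routine use, compare 24, 48 and 72 hours, because strains peak at different times. If you currently extract with ethanol and want to keep it, re-extract the drained wells in 10% acetic acid for an hour and read that too, since some films may retain more dye and read low despite tight replicates. Have two operators process duplicate plates too, aiming for within-plate CVs below about 15%. If they disagree, watch each other wash. Peg lids can reduce that variation, while viable counts are a useful cross-check when strains differ greatly in matrix production.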